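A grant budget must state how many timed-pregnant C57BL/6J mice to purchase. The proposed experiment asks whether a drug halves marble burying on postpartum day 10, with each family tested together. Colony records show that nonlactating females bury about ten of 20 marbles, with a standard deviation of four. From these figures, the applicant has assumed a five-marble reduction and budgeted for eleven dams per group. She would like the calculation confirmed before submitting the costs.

Counts cannot be negative, so a reduction cannot exceed the control mean. With pups present, in any cage, that mean is a floor F of about one, making a five-marble drop impossible. Removing the litter raises the mean to S, leaving roughly S − F available. Halving gives a difference d = S/2, which should fit within that gap. For 80% power, n ≈ 16 × (SD/d)² per group. Therefore, budget for testing dams alone. Existing evidence is slim and nonlactating values are unreliable substitutes, so pilot dams both ways to obtain F, S and the separated SD.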